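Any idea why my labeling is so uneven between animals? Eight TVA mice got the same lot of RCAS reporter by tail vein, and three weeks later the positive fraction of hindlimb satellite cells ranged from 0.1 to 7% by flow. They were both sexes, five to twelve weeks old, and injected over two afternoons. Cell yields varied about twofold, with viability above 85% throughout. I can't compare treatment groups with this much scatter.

My best bet is the age range. RCAS favors dividing cells, and many satellite cells are still cycling at five weeks, whereas most are quiescent by twelve. Plot labeling against age at injection, marking each point by afternoon and sex. If the youngest mice are highest, match ages to within a week.

Next is variable tail vein delivery, which would give scattered low values at any age. Warm the tails, dose by weight, and record any resistance or blebbing as a preset exclusion. If the values instead track afternoon or injection order, suspect loss of titer after thawing. Use fresh aliquots, kept on ice and injected within an hour or so. If your TVA depends on tamoxifen, check recombination in the low animals too.

Twofold differences in yield with good viability are unlikely to explain a seventyfold range, and so is sex. Do collect at least 20,000 satellite cells where possible, since 0.1% is then still only 20 events.

Before the treatment study, try four to six age-matched mice injected together. Five to six weeks should give the most labeling, if growing muscle suits your question. For uninjured adults, try concentrated RCAS by tail vein on three consecutive days, which can label enough cells to score and makes one poor injection matter less. Success varies between labs, so check the labeled fraction and its spread in your pilot. Otherwise, inject intramuscularly two to three days after a standardized injury, or use EnvA-pseudotyped lentivirus if injury is unacceptable. Then randomize treatments within litter and sex.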